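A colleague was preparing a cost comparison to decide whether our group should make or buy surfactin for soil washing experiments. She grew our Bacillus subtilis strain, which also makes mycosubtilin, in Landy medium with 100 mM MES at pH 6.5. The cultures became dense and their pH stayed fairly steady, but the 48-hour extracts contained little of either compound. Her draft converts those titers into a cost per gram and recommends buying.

This estimate could overstate the cost per gram severalfold by treating a suppressed, early harvest as the strain's limit. Dense growth and steady pH do not clear the medium. MES at 100 mM can sharply reduce surfactin and leave mycosubtilin at roughly a sixth of its level in MOPS.

The costing should wait for one more run. She should prepare Landy medium with only MOPS as added buffer, at 20.9 g/L of the free acid, adjust it to pH 6.5 at growth temperature, and filter-sterilize it. Slightly more drift is an acceptable price. Since support for the MES effect is limited and strains may differ, she should run her original recipe and an unbuffered control alongside it, all in triplicate.

She should then track pH, dry biomass and both compounds at 12-hour intervals to 72 hours, continuing while titers rise. Surfactin can still be scarce at 48 hours and plentiful later, although waiting may sacrifice mycosubtilin. The revised cost should use the best surfactin harvest and include the extra incubation time.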